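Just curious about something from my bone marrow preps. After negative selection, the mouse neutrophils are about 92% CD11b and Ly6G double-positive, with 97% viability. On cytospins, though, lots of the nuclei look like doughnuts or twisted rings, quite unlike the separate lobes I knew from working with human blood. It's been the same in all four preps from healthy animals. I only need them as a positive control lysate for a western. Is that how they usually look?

Yes, that's just how they look. Mouse neutrophils develop through a ring-shaped nucleus, which thins, twists and constricts as they mature, so you see fewer distinct lobes than in human blood. Marrow gives you a mixture of stages, and your purity and viability are plenty for a positive control.

The thing to watch is proteolysis, since neutrophils are packed with proteases. Keep them cold, add inhibitors including AEBSF or fresh PMSF, and lyse straight into hot SDS sample buffer at about a million cells per 100 µl. Heat at 95°C for five to ten minutes, freeze in single-use aliquots and start with 10 to 20 µl per lane.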